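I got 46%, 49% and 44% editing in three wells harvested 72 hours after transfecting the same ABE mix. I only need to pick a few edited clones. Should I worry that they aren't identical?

No, 46%, 49% and 44% is very good agreement. Small differences in transfection, cell density and measurement easily explain that spread, so go ahead and clone from the healthiest well, or pool all three.

The bulk figure counts alleles, so it doesn't tell you exactly how many cells carry the edit. At a diploid locus, 46% would give about 21% homozygous and 50% heterozygous clones if alleles edited independently. In practice, editing clusters in well-transfected cells, so expect more homozygous and unedited clones than that.

Here is how I'd set it up:

- Seed two or three 96-well plates by single-cell sorting, or by limiting dilution at about 0.5 cells per well if your cells dislike the sorter. Adding 30 to 50% filtered conditioned medium helps fussy lines.
- Freeze the remaining pool so you can plate again without retransfecting.
- Check the wells during the first week and mark those with a single colony.
- Genotype about 24 clones by PCR and Sanger sequencing after two to three weeks. Go up to 48 if you need heterozygotes or have another A in the editing window, since bystander edits will disqualify some.
- Keep three correct clones and one or two unedited clones from the same plates as controls.

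If a trace shows uneven mixed peaks, check it by amplicon sequencing or reclone it, since it could reflect a mixed colony, continued editing after plating or extra copies of the locus.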